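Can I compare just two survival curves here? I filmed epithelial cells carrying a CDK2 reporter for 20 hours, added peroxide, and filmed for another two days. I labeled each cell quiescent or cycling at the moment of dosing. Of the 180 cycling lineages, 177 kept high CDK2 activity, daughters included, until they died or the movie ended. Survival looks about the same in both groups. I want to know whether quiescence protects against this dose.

Yes, two curves will do. Labels assigned at dosing become misleading when stress sends many cycling cells into quiescence. Those cells tend to survive better while still being counted as cycling, which lifts that group's curve and can hide protection. In that situation, you would analyze them as a third class.

Your traces show that this did not happen. At most 3 of 180 lineages switched, which is under 2%, so they could shift the group's surviving fraction by less than two percentage points. Your cycling label describes what the cells actually did.

Go ahead and plot Kaplan–Meier curves for the two starting groups. Count each cell present at dosing as one lineage, end it when its last member dies, and censor those still alive at the final frame. Since division gives a lineage extra chances to survive, check the result with each cell's weight halved at division. If the curves still agree, report that you detected no protection at this dose over two days, and give confidence intervals.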